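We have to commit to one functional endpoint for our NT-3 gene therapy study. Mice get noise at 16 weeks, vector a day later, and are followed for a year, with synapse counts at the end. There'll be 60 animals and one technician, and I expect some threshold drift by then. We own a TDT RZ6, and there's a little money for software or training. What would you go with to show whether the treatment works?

I'd commit to the envelope following response (EFR) to a rectangular-envelope tone. It tracks the broad synapse loss expected a year after noise, and is scored automatically, which matters with one technician. ABR wave 1 at 60 dB SPL can do about as well, even with some threshold drift, but its peaks need checking.

Start with a carrier in the damaged region, typically 32 kHz after 8 to 16 kHz noise. Modulate fully near 1 kHz with a 25% duty cycle, present it at 70 to 80 dB SPL, and average for a minute or two. Sum the first five harmonics without normalizing to the noise floor, checking that your preamplifier and filters pass them. The RZ6 can play this, so spend the money on stimulus and analysis scripts and training.

Record before noise, then at two weeks and 3, 6 and 12 months. At six mice a day, each round takes two working weeks, so stagger enrollment. Randomize against a control vector, blind the technician, and prespecify the 12 month amplitude, adjusted for baseline, as the endpoint. Collect brief DPOAEs as a covariate too, because hair cell loss reduces the EFR. That would undermine 32 kHz in C57BL/6 mice, so use CBA/CaJ if you can.

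Before locking the protocol, pilot about six exposed and six unexposed mice, including a blocked-tube artifact check. Ideally use mice exposed months earlier, since the EFR can miss early focal loss. If it doesn't separate them repeatably, fall back on wave 1 amplitude at 60 dB, interpreted alongside DPOAEs. That level tends to predict counts better than 80 dB once loss is broad, though not soon after noise. Confirm it's measurable in your worst ears, adding averages before raising the level, and save 70 and 80 dB to check against the final counts.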